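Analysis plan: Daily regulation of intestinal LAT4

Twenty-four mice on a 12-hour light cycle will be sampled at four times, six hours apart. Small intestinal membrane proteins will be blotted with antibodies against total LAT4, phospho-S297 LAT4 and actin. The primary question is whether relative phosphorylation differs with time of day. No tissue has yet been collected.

Intact villi will be separated from thoroughly washed intestine before any cells are lysed. Freezing mucosal scrapings would save time, but risks proteolysis that no normalization can repair.

Opened, wiped tissue will be washed three times in calcium- and magnesium-free PBS, rotated for 30 minutes with 2 mM EDTA, and inverted in fresh PBS to free the villi. Handling will stay at 0–4°C, with protease and phosphatase inhibitors. Villi will be pelleted, rinsed and sonicated. After clearing (2,000 × g, 15 minutes), membranes will be sedimented (100,000 × g, one hour). Each lane will receive 15 µg, held in reducing Laemmli buffer for 20 minutes at room temperature.

The outcome for each mouse will be (phospho-LAT4/actin)/(total LAT4/actin), with log values compared across times by analysis of variance.

The cohort will proceed only after a pilot shows full-length LAT4 without prominent fragments, ideally verified against knockout tissue. Cryosections offer no fallback, because the established phospho-S297 antibody fails on them. Daily differences survive this isolation, but drift during it is unmeasured, so processing times will be matched.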